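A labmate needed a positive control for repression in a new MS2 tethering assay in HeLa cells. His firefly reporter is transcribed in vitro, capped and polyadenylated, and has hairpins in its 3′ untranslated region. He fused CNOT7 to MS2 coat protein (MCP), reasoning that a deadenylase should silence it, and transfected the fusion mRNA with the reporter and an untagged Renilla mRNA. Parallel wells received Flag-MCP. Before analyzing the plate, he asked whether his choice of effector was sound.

Keep CNOT7 and analyze the plate as planned. Choosing effectors by their substrates causes trouble when the target is a circle, because the missing cap and tail tempt people to discard CNOT7 and DCP1A, both of which can strongly repress circles when tethered. His reporter is a capped, polyadenylated linear mRNA. No strong candidate was excluded for want of an end, and tethered CNOT7 is a well-established repressor of such transcripts.

He should divide firefly by Renilla in each well, average the replicates, and divide the CNOT7 value by the Flag-MCP value. A result well below one gives him his positive control, provided that raw Renilla stays steady and a reporter without hairpins is largely unaffected. Because transfected linear mRNA is fairly short-lived, he should take his readings while the control signal is still well above background.

If he later wants to say that the tail was shortened or the message degraded, he will need to measure tail length or RNA abundance. For showing that the assay detects repression, the luciferase comparison is enough.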